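A second test protects only against errors that it cannot repeat. Two ways of disabling a fly gene, RNA interference and somatic CRISPR, may both sicken the animals even though inherited loss is harmless. Possibly each causes its own damage, which a crude health score cannot distinguish from a real requirement.

In phage sequencing, read edges and coverage can agree on a genome end that lies inside the real one. The reason is unexplained, but both derive from a single library. In both examples, the supposed confirmation is open to the original mistake.

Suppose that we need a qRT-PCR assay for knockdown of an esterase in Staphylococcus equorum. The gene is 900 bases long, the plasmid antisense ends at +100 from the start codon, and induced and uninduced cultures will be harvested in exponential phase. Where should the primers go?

Avoiding the treated region invites two tests with one weakness, and hence the same wrong answer twice. Downstream amplicons would share their template as the phage indicators share a library, and, like fly sickness, would report only indirectly. Antisense can deplete its binding site, probably by cleavage, while downstream RNA persists, giving a false negative. Reports conflict, so in this species that remains a suspicion.

Set the primary pair across the boundary, forward at roughly +10 to +30 and reverse at +160 to +200. Keeping one primer outside excludes the antisense, and pure plasmid should give no meaningful product. Check the suspicion with a separate amplicon at +250 to +370, and call the loss local if only the boundary signal declines.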